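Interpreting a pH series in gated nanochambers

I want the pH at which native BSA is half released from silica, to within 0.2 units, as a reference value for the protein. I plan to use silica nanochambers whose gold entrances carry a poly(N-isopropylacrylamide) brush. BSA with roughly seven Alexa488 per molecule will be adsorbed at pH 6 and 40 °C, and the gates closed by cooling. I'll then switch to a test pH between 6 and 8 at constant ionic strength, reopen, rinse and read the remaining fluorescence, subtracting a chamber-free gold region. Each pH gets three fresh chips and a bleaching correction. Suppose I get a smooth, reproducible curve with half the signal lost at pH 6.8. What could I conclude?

Seven Alexa488 labels add a lot of charge. Each carries about two negative charges and, with the usual amine coupling, removes a lysine's positive charge. That is roughly 20 extra negative charges on a protein whose native net charge is only around −10 to −20 over much of this range.

Release from silica depends largely on growing repulsion as both surface and protein become more negative, and lysines help anchor the protein. Your labelling therefore changes the very interaction being measured, by an amount comparable to titrating BSA through a pH unit or more. It probably moves release to lower pH and could easily exceed your 0.2-unit tolerance. Replicate chips, background subtraction and bleaching correction all leave that bias intact.

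You could conclude that this conjugate is half released at about pH 6.8 under your conditions, but you could not assign that value to native BSA. For the reference value, measure unlabelled BSA on silica by a label-free optical method, matching ionic strength, temperature and rinse time.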